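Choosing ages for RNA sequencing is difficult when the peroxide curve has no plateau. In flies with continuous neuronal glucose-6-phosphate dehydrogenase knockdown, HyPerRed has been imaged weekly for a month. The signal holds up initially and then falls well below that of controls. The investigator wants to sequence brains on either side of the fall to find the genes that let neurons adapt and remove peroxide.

Confirm that HyPerRed still responds in both genotypes at every candidate age before ordering libraries. Apply 600 µM peroxide and then 10 mM pyruvate to permeabilized brains, adapting these larval conditions as necessary. Require a baseline above sensorless tissue, followed by a rise and a reversal. Control for pH as well.

The apparent adaptation may be sensor loss. Extended impairment of NADPH production can leave a redox sensor dark despite continuing stress, so genes labelled protective could really be tracking injury. Dividing by controls will not help, because they fade less. Little is known about when or why this happens, which is why each age needs testing.

Rebuild the curve from ages at which both genotypes pass, giving the number of unmeasurable brains in each. At later ages, quantify 4-hydroxynonenal relative to N-cadherin in one defined region of fixed brains. This reports lipid damage rather than current peroxide.

Design the sequencing around recovery only if a working sensor confirms the decline. Otherwise, choose ages from the damage measurements and drop the adaptation label.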